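Dear student,

Seeing one brain-scan cleaning pipeline beat another, with tight error bars, you might think the ranking settled. Yet the denoiser ICA-AROMA starts randomly, and rerunning it on identical scans can reverse a close ranking. Resampling participants hides this, as any resampling does when it begins after the random step.

Now consider your plan.

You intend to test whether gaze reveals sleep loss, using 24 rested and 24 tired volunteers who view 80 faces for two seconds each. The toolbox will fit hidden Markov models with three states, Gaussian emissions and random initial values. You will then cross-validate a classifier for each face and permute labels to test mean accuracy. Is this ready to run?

Your test also begins after a random step, and cannot see its variability. The model fitting corresponds to the denoiser, your permutations to the participant resampling, and your verdict on sleep loss to the ranking. Even across 80 faces, accuracy can move a few points either way, enough for p near 0.01 to become nonsignificant on refitting. Fixing one seed would only reproduce one arbitrary answer.

So amend the plan first. Write down at least ten seeds, and rerun everything under each, keeping the number and ordering of states consistent. Shuffle labels between participants about 2,000 times per seed. If shuffled accuracy sits well above 50%, look for leakage. Then report every seed's accuracy, chance level and p-value, without picking a favourite, and describe mixed significance as fragile.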